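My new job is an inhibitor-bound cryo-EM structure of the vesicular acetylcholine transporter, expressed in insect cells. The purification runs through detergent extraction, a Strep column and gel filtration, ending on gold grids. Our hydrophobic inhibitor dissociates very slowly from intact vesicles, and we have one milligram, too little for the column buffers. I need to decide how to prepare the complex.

What I know about this compound comes from membranes, and I want to rely on it in micelles. Kinetics need not survive that change, so a single dose at extraction, however economical, could leave me collecting data on an empty protein and calling its resting shape inhibited.

That can happen with the related VMAT2. Reserpine, supposedly almost irreversible, can be absent after drug-free columns, yet bind the purified material without the proton gradient that normally speeds it up. The reason is unknown and results differ between labs, so for my transporter this is a suspicion to test.

I also mustn't take a larger particle as evidence of a filled site or a dimer. With VMAT2, early drug can bring along a host respiratory complex while the pocket ends up vacant.

I'll spend the compound mainly on purified protein, starting at 100 µM, in molar excess, for two hours on ice. Small extractions with and without it will show whether early exposure changes the profile, and any new peak will get a gel and a mass spectrometry search against insect proteins. Then I'll freeze grids with and without the late dose and compare their pockets.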